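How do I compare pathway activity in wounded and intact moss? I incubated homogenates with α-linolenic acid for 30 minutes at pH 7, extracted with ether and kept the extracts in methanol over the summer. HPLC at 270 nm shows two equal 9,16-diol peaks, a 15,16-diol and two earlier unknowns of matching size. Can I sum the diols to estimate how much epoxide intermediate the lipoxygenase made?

That sum would probably be too low. Although leukotriene A4 hydrolyzes in seconds, the related 15,16-epoxytriene from α-linolenic acid apparently can outlast an incubation and extraction like yours. Storage methanol then slowly converts it into equal amounts of two 9-methoxy-16-hydroxy diastereomers, which may be your unknowns.

UV cannot settle this, because adducts and diols share a triene chromophore. Collect the peaks and run GC/MS on the methyl ester trimethylsilyl ethers. Look for a mass of 410 for adducts and 468 for diols. If the adducts are confirmed, report them as solvent artifacts and add them to the hydrolysis diols. Bear in mind that double dioxygenation can also supply 9,16-diols after reduction.

Survival has been inferred from products in just one enzyme system, so check it in your moss. Analyze part of a new extract immediately, and store the rest as separate portions in methanol and dry acetonitrile at −80°C. A pair that grows only in methanol indicates that epoxide came through the extraction.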